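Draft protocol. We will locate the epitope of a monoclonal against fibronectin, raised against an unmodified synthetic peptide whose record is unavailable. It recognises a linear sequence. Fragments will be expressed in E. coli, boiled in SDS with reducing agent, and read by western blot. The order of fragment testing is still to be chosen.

Comments. Narrowing down means trusting negatives on large pieces. That can mislead with folded glycoproteins, where an antibody may miss spike S1 yet bind a domain inside it, possibly because boundaries alter exposure or glycans. Both explanations need context beyond the sequence. Your fragments are unglycosylated and unfolded, and the epitope is linear, so any piece containing it should react. Ordinary subdivision is appropriate.

1. Divide the protein into large fragments overlapping by about 30 residues.
2. Blot them, confirming transfer as usual.
3. Set aside the negatives and subdivide the positive.
4. Finish with overlapping peptides across the smallest reactive piece.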